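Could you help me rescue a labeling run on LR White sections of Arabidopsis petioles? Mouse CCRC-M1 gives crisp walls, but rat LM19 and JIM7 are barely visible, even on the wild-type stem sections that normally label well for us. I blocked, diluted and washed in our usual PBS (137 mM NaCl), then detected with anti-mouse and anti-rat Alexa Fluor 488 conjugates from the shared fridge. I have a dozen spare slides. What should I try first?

Test a fresh anti-rat secondary against the current tube on your wild-type stem sections. Two rat primaries have faded together on tissue known to contain their epitopes, and the secondary is a reagent they share that the working mouse antibody does not use.

This pattern can also arise when LM and JIM antibodies are run in the 500 mM NaCl buffer common in CCRC protocols, where they may bind inconsistently. Your slides were in PBS at 137 mM throughout, so that cause is absent. Keep your buffer and troubleshoot the reagents as usual.

1. Take adjacent stem sections, block them normally, and apply LM19 or JIM7 at the dilutions that worked before.
2. For each primary, detect one set with the current secondary and another with the fresh one. Confirm that the replacement recognizes the immunoglobulin classes of both primaries.
3. Include a section without primary for each secondary, so that background and wall autofluorescence are not mistaken for recovery.
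4. Wash everything in PBS for the same times, and image at a single exposure.
5. If only the fresh secondary gives bright walls, discard the old tube. If both sets stay dim, try new primary aliquots and check their storage and dilution.
6. Once the stems label properly, repeat the petioles with a stem section alongside.

Hold off interpreting the petioles until that positive control works. If they remain faint beside bright stems, they have few accessible epitopes for these antibodies. That could reflect masking or the state of pectin esterification, so it would not by itself show a shortage of pectin.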